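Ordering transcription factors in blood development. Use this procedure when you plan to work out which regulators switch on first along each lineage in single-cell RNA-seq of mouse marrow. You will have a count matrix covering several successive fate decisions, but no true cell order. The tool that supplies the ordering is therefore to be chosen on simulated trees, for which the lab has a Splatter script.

Activation order inherits any error in pseudotime, so choose the tool as follows.

1. Add PROSSTT simulations with the same bifurcation range and cells per branch. Near default count settings, Splatter embeddings often put branches beside earlier segments. Monocle2's ordering worsens as these short-circuits increase, while diffusion maps hold up, yet that ranking can reverse on complex, sparsely sampled PROSSTT trees.

2. Retain more dimensions for more branches. N + 1 for N branches is a usable starting point, with no guarantee of being best.

3. Score ordering and branch assignment separately at each bifurcation count, because their winners can differ. Diffusion maps assign branches best on both simulators.

4. Before discarding trees or accepting a Splatter-only win, compare noise-free gaps between non-adjacent branches, relative to branch length, with matched trees built to diverge. Whether weak divergence, noise or embedding causes the crowding is unsettled. Count the win only if those branches are well separated.

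5. Order the regulators with a tool whose advantage holds on both simulators at the complexity you expect in marrow.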